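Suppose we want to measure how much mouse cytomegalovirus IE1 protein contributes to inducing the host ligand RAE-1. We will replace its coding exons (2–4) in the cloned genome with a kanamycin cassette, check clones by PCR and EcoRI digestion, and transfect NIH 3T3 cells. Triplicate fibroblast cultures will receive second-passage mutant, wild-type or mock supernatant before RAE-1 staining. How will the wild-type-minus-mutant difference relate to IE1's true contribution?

The subtraction measures IE1's contribution only if both supernatants deliver comparable amounts of virus differing in IE1 alone. The first question is therefore what else the deletion removes. Effects of the cassette on neighbouring genes are possible, but they are minor beside a direct overlap within the locus. IE1 is encoded by exons 2, 3 and 4, while the alternatively spliced IE3 uses exons 2, 3 and 5. Removing exons 2–4 eliminates the start codon and shared amino terminus of both proteins. IE1 is dispensable for growth in fibroblasts, but IE3 is the essential activator of viral early genes.

The mutant clone will pass PCR and EcoRI checks, because its structure is exactly as intended. After transfection into NIH 3T3 cells, however, it will not start the early programme or produce progeny. Wild-type virus will spread and amplify over two passages, while the mutant material is reduced to diluted medium and residual DNA. The absence of plaques would be the first warning.

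At the staining step, the wild-type cultures will therefore be infected and induce RAE-1, whereas the mutant cultures will have received essentially no virus and will resemble mock. Matching supernatant volumes cannot correct this, and there will be no mutant titre to match.

The wild-type-minus-mutant difference will thus approximate the entire infection-induced RAE-1 signal, whatever IE1 actually contributes. It would suggest complete dependence on IE1 even if the true contribution were zero. An interpretable comparison requires an established IE1-specific mutant that retains IE3 expression, used alongside wild type at matched infectious doses, with RAE-1 scored in demonstrably infected cells. Expressing IE1 alone would separately test whether it is sufficient.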